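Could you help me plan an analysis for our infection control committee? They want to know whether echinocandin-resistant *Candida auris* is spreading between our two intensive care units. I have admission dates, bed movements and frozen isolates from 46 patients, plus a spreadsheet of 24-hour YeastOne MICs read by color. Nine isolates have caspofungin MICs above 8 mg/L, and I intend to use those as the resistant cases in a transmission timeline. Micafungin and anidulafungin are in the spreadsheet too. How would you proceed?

Settle the case definition before drawing the timeline. Those nine values mean that the caspofungin row stayed pink. Mutants do that, but so do some wild types, whose cells keep metabolizing the dye while their growth is held back. Mapping them all could suggest an outbreak of resistance that never happened.

1. **Retest the nine.** Set up fresh panels and read them at 24 hours, since the spreadsheet holds no information on visible growth.

2. **Reassess caspofungin.** Where a row changes color, use the first purple or blue well and disregard any pink above it. Where it is pink throughout, view the well bottoms in a magnifying mirror. The MIC is then the lowest concentration that cuts growth by about 50% against the drug-free control. It is off-scale only when no well does so. Log which endpoint you used.

3. **Keep color for the other drugs.** Switching micafungin, anidulafungin or fluconazole to growth reading makes more resistant isolates appear susceptible.

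4. **Screen all 46 isolates.** Send any with micafungin or anidulafungin above 0.25 mg/L for *FKS1* sequencing or confirmatory testing. The tentative CDC breakpoint of 4 mg/L can miss roughly a third to a half of mutants.

5. **Validate the reading.** It is subjective and off-label, so have two blinded readers record both endpoints on sequenced mutants and wild types, including some with fully pink rows. Run reference microdilution from the same suspensions, and count false resistance and false susceptibility. Compare with genotype as well, because the reference method also misses mutants.

6. **Build the timeline from confirmed cases.** Show unresolved isolates separately, and count nobody on caspofungin alone. Then examine ward overlaps, using genome comparison to test suspected links.

Tell the committee that the 0.25 mg/L value is only a screen. Its support comes from one laboratory and clade I mutants, and it has not been tested against patient outcomes.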